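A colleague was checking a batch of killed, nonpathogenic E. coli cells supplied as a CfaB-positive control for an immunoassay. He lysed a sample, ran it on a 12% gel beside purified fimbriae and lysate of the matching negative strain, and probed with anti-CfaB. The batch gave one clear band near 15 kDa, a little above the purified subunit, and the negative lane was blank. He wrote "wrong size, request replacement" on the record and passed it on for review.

This blot does not justify rejection. It assumes that identical proteins migrate equally whatever surrounds them, but whole-cell lysate can slow CfaB, so that correct protein sits above the purified subunit. The missing reference is purified fimbriae mixed into negative lysate, which belongs on the first gel of any such check. Repeat the blot as follows.

1. Confirm that the standard is mature, untagged CfaB. A tagged version can run a couple of kilodaltons above the native protein, and adding lysate will not remove that difference.
2. Prepare lysates from batch cells and negative cells that were grown and treated alike. Load the same cell equivalents so that both have a comparable effect on migration.
3. Add purified fimbriae to part of the negative lysate, aiming for the intensity of the batch's band. Then add sample buffer.
4. Run fimbriae alone, spiked negative lysate, batch lysate and unspiked negative lysate in adjacent wells, and blot as before.
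5. Measure the offset between the first two lanes. They contain the same CfaB, so this is the shift caused by lysate. Set an alignment tolerance from repeat runs.
6. Accept the identification if the batch band aligns with the spiked band and is absent from the unspiked lane. Note on the record that both may lie somewhat above the pure standard while staying near 15 kDa.
7. If the call is close, add fimbriae to the batch lysate. One stronger band supports a lysate effect, while a persistent doublet suggests incomplete processing or degradation. You can also mix a fixed amount of standard with progressively less negative lysate and look for a shrinking offset.

The slowing has been described for this one protein in one laboratory's gels, and the component responsible is unknown, so do not borrow a correction from elsewhere. If the assay needs CfaB on the cell surface, confirm that separately by antibody agglutination or immunogold microscopy.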